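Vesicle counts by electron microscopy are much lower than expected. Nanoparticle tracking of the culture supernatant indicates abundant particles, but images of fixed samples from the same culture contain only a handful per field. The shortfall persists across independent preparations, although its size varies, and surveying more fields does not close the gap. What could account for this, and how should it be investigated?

Most likely, vesicles are being lost during EM preparation, which would explain a persistent but variable shortfall.

- Poor adsorption and washing remove free vesicles. Use freshly glow-discharged or poly-L-lysine-coated supports, adsorb longer and rinse less.
- Tracking also counts aggregates and medium particles. Measure uninoculated medium and a sample treated with 0.1% to 1% Triton X-100, which disrupts most vesicles, alongside a detergent blank. If background dominates, purify by size exclusion or density gradient.
- Weak staining hides small vesicles, so include a known good preparation.

Start by negatively staining the same supernatant you tracked, concentrating it if below roughly 10^10 particles per mL. Abundant vesicles implicate your fixed preparation. Also check your expected count, since each field samples very little material. If the gap remains, cryo-EM can establish what fraction of particles have membranes.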